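How far off is "off"? In a magnetic resonance room, lighting can contaminate weak deuterium signals even after the wall switch is flipped, probably because its electronics stay powered. Toggling the switch then changes little, and the lighting is wrongly cleared.

Similarly, an inducible auxin synthesis gene can leak enough hormone to stimulate plant cells before any inducer arrives. Induction adds little, and the gene seems ineffective. Both comparisons lack a state of real absence.

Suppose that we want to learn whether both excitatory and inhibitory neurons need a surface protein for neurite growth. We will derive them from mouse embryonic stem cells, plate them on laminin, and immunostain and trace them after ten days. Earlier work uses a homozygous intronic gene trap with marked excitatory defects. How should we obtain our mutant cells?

Interrupting a gene leaves its working parts available, and a trickle of product may conceal a dependence. The trap resembles the wall switch, and transcripts that bypass it resemble the auxin leak. Inhibitory neurons might grow on that trickle and be declared independent. This needs testing here, but the Sema6a trap apparently spares a whole retinal cell type that way, despite strong defects elsewhere.

Necessity should be tested with a verified deletion, made through the germline in mice, or directly in these cells. Disrupt the coding sequence early in both copies, confirm protein loss by western blot, and compare both neuron types with the parental line. Check any negative staining against single-cell sequencing throughout differentiation.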